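When does leaving something out fail to remove it? I've been reading about E. coli engineered to make butanediol from acetate. Yeast extract, added to help growth, also feeds production, so cultures without acetate make almost as much. Defined medium helps, though the acetate-free control is still needed.

Malaria parasites likewise release male gametes in supposedly glucose-free medium, because the serum supplement contains glucose. Their need for it shows when serum drops to about 0.1%. Both times, routine nourishment smuggles in the input under test.

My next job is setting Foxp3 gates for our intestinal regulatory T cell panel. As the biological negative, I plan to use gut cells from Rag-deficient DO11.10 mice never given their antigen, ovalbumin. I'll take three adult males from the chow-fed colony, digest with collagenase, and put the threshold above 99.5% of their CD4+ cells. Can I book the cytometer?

My negative is also defined by an omission, and these animals eat. Food or gut microbes probably provide a substitute antigen, much as extract substitutes for acetate. I could set the gate above real Tregs and undercount every later sample.

This strain's gut Foxp3+ percentage can actually top wild type's, with the thymus negative and the spleen nearly so. Helios, Neuropilin-1 and demethylation would misleadingly call the cells thymic. Accounts from different labs vary, so I must look at ours.

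I'll gate with a fluorescence-minus-one control and internal Foxp3-negative cells, then measure gut, spleen and thymus separately. Purified casein diet only lowers the background, so mice on that will need their own measurements too.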